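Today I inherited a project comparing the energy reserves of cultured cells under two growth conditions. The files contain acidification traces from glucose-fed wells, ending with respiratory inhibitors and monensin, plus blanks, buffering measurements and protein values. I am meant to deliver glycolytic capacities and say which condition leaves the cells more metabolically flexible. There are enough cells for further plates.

Acidification after these drugs can persist without sugar, despite the standard corrections, so converting it all to ATP may overstate capacity. I will tentatively allow for about a sixth of the glucose signal, though that figure has little support across cell types.

For each condition, I will run glutamine-only and pyruvate-only wells beside glucose wells, all treated identically. I will report their apparent capacities as fractions of the glucose value, then calculate capacity and flexibility with and without that background. Subtraction is unvalidated, so I will trust only a ranking that survives both calculations.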